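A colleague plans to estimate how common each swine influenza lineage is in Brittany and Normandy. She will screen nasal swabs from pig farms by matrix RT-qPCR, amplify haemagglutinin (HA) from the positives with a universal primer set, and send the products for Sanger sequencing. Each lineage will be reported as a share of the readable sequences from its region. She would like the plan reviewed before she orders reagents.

Those shares could describe a minority of the positive swabs while appearing to describe both regions. At least one universal HA set gives no reliable sequence from most influenza-positive European pig swabs, including those with plenty of virus. Selecting strong positives would therefore not protect her estimate.

The main change is to amplify with the pan-HA-SIV primer pool under its own cycling programme, which recovers about two thirds of those failures.

1. Keep the matrix Cq for every swab. Most above 30 will fail even with the pool.
2. Combine the four primer pairs, which target avian-derived H1, human-derived H1, 2009 pandemic H1 and H3.
3. Prepare 25 µL one-step RT-PCRs with SuperScript III, Platinum Taq and 5 pmol of each primer. Include positive and no-template controls.
4. Incubate at 48°C for 30 min and 94°C for 2 min. Run 45 cycles of 94°C for 30 s, 55°C for 30 s and 68°C for 40 s, then finish at 68°C for 2 min.
5. Sequence the 180–230 bp products. They span the HA cleavage site and are sufficient to assign a lineage.
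6. Report the untyped fraction for each region, and note that a second lineage in a mixed swab can go undetected.

This behaviour is established for all four lineages as they circulated in 2015–2016, and her primers and viruses may differ. She can find out by sequencing about eight swabs below Cq 28, covering the local lineages, with both assays under their respective programmes. Her universal set is worth keeping if it reads nearly all of them and misses no lineage.

Since she needs only frequencies, she can also save work by running lineage-specific multiplex RT-qPCR first. It types swabs too weak to sequence, though it misses some viruses with primer or probe mismatches. I recommend ordering both the multiplex and the pool, and using the pool to sequence whatever the multiplex leaves untyped.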